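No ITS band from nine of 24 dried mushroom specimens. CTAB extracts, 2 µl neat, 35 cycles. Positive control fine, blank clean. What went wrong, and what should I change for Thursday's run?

My best bet is PCR inhibition, since pigments and polysaccharides often carry through CTAB and 2 µl neat adds plenty. Your controls suggest the PCR itself is sound. In order of likelihood:

1. The extracts contain inhibitors. Use 1 µl of 1:10 and 1:100 dilutions in 25 µl, with BSA at 0.4 µg/µl. Column clean any brown or viscous extracts that still fail.

2. The DNA is degraded, especially if specimens are old or were dried hot. Amplify the halves separately, using ITS1F with ITS2 and ITS3 with ITS4, for 38 cycles.

3. The yield was poor. Extract again from 10 to 20 mg of clean gill tissue, ground to a fine powder.

4. The primers fit poorly, which is worth suspecting if the failures are related, particularly chanterelles. Try group specific primers or LSU with LR0R and LR5.

On Thursday, run all nine at both dilutions with BSA, plus ITS3 with ITS4 on the 1:10. Also spike positive control DNA into a reaction with 2 µl of each neat extract, under your original conditions. A failed spike shows inhibition, while a short product alone points to degradation. If only the spike works, extract afresh.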